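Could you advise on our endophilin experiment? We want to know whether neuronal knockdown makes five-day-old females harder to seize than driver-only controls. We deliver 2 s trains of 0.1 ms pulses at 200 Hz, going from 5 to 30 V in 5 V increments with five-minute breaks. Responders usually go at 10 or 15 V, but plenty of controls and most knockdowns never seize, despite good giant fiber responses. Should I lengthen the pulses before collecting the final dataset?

Your responders seize early, while the rest withstand twice that voltage. That pattern could mean the opening trains are protecting them. Such protection can apparently outlast five-minute breaks and differ by genotype, making a knockdown look resistant without raising its initial threshold. The evidence comes from one laboratory, so test it on your rig before changing pulse width.

1. Randomly divide fresh females of each genotype between your present schedule and 20, 25, and 30 V. Keep the breaks and giant fiber checks, and stop at the first seizure.
2. Score the fraction seizing, and compare genotypes within each schedule by Fisher's exact test. Twenty flies per group will reveal only a large interaction.
3. Add a high-start group that waits 15 minutes after mounting, to separate prior stimulation from time mounted.
4. Report low-start responder voltages separately as a selected subset, without entering the others as "above 30 V."

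Claim lower baseline susceptibility if knockdowns seize less under both schedules. If starting high closes the gap, even after the wait, stimulation history is the likelier explanation.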